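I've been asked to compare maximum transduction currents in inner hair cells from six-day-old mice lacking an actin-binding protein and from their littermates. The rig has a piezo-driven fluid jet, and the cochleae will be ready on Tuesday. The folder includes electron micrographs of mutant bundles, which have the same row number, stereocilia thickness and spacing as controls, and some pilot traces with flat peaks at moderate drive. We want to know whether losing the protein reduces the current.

Will a sinusoid reach the maximum? I would doubt it with extra, thickened or crowded rows, because a stronger jet can split such bundles before recruiting all their channels. That would call for an excitatory step between two safe bursts and a comparison of the responses. These mutants have normally built bundles, though, and moderate drive already saturates them. I'll use the ordinary sinusoid, raise it until the peaks flatten while checking that the bundle stays together, and compare peak-to-peak currents between genotypes.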